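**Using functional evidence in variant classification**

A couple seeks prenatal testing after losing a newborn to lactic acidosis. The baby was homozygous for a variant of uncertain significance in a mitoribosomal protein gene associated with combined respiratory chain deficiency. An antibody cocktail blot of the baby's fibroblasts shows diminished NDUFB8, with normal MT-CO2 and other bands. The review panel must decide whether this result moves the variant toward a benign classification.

The panel should not downgrade the variant. The apparent mismatch assumes that complex IV is spared, yet mtDNA-encoded MT-CO2 can persist in deficient fibroblasts even in severe mitoribosomal disease. How often this happens is unknown.

Before scoring the evidence, request respiratory chain enzyme activities and a separate blot for nuclear-encoded COX4. Complex IV activity below the reference range establishes deficiency, and reproducibly low COX4 shows subunit loss. Alongside complex I loss, either supports the expected combined pattern. Treating preserved MT-CO2 as benign evidence could cost this family an informative prenatal test.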